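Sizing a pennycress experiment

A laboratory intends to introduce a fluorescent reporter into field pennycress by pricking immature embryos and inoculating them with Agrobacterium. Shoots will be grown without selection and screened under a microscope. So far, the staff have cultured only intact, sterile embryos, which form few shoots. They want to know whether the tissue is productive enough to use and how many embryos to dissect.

Base both decisions on embryos that have been wounded and inoculated. Discounting the sterile yield for infection damage assumes that inoculation can only do harm. In immature camelina embryos, however, it can roughly double the shoot yield of pricked tissue while doing nothing for intact tissue. Testing either factor alone would miss this response.

Prepare untreated, pricked, inoculated, and pricked plus inoculated groups, each with at least three dishes of 20 embryos. If material is scarce, the combination takes priority. Add a pricked group given bacteria-free inoculation medium to distinguish the bacteria from the handling. Culture all groups with the same antibiotic to suppress Agrobacterium, and without plant selection.

Calculate adventitious shoots per starting embryo for each dish, and ask whether inoculation adds more shoots with pricking than without it. Then divide the number of shoots required by the combined treatment's yield to obtain the number of embryos to dissect. The transgenic fraction needs its own estimate.

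The camelina evidence is preliminary, and inoculation may well depress regeneration in pennycress. Use only the yield you measure.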